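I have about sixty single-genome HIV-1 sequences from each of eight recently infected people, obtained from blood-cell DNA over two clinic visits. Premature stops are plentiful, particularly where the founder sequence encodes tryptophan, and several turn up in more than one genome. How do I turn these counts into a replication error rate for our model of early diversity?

The usual calculation treats every stop as a fresh polymerase error, which mixes those errors with host editing and inherited copies. In cellular DNA, editing is likely to be much the largest distortion.

Start by looking for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If you find it, remove those target sites from both your count and your denominator, and give them their own rate. Editing hits the same sites independently even among sixty genomes, so automatically merging matches could erase half or more of the real events. Merge them only with evidence of common descent, such as shared linked mutations outside hotspots.

Elsewhere, chance recurrence is negligible, and a repeat usually means that one defective genome was propagated. Combine both visits and count each position and substitution once per person and founder lineage, giving N. Sum the possible stop-creating substitutions at these sites across all genomes, giving T. Assuming equally likely substitutions, report μ = 3N/T with an exact Poisson interval, alongside the repeats and the unmerged figure.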